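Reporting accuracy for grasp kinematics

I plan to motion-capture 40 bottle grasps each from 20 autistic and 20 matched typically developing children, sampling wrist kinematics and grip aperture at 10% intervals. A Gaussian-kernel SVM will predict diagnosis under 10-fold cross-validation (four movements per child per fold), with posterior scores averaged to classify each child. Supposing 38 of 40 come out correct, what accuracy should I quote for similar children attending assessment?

Think about one child at the table. She reaches forty times with the same hand size, posture, marker placement and personal rhythm, so her grasps probably resemble each other more than anyone else's. When four are tested, her other 36 are already in training, labelled with her diagnosis. A Gaussian kernel weights nearby examples heavily, so it can get her right simply by recognising her.

Is that effect large enough to matter? Very probably. Individual movement signatures are strong, and with only 40 children they could produce near-perfect classification even without any autism signal. Averaging her scores reinforces that advantage. A new child arriving for assessment has no labelled grasps in the model.

She also isn't choosing between your two study groups. Referred children who aren't autistic often have ADHD or coordination difficulties, which may make them harder to distinguish than typically developing controls.

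So don't quote 95%, as this design gives no valid accuracy for new children. Rerun it holding out whole children, with scaling, tuning and score calibration confined to the training children. Expect a lower figure, possibly much lower, though only the rerun can say how much. Report that with sensitivity, specificity and confidence intervals as case-control performance, and test a referred cohort before quoting accuracy for assessment.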